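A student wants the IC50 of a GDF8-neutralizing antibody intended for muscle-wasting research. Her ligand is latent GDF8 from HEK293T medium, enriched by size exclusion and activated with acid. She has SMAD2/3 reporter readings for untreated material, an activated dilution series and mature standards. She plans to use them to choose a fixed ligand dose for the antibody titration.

1. Can these readings establish her dose?

They cannot. Acid-activated contaminants could pass all three checks, inflating the dose and making neutralization look incomplete.

2. How should she set it?

She should assay non-saturating dilutions with and without the selective antagonist GASP1 at 100 nM, convert both responses to GDF8 equivalents, and multiply their difference by the dilution.

3. What should she verify before fitting an IC50?

Because background is little studied, she should check that matched, acidified empty-vector material reproduces the GASP1-resistant signal, and that TLL2 protease expression yields blockable activity without acid.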